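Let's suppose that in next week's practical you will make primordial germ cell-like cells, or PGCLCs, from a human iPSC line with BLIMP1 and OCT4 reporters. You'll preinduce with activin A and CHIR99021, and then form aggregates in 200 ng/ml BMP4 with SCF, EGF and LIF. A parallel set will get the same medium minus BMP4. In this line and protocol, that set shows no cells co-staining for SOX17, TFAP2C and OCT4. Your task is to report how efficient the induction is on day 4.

The usual approach is to add BMP4 to the aggregates and treat those without it as negative, and its flaw is the assumption that leaving BMP4 out means making no germ cells. That assumption can fail when the preinduction itself contains BMP4 along with CHIR99021. More BMP4 can then lower the PGCLC percentage, and the supposed control may be the best sample on the plate.

Now look at what goes into your preinduction. It is activin A and CHIR99021, so the first BMP4 you add is in the aggregates. You also know from staining that, in this very protocol, aggregates without it lack PGCLCs. The usual approach is therefore right for you, and there is nothing extra to test.

Here is how you will proceed. First, preinduce one batch of cells, so that both sets begin alike. Second, dissociate it and put equal numbers of cells into low-attachment U-bottom wells. Third, give the induction wells the complete medium with 200 ng/ml BMP4, and give the control wells everything except BMP4.

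Fourth, on day 4, pool a known number of aggregates from each set, dissociate them and count the live cells. Fifth, go to the cytometer, exclude dead cells and doublets, and place your thresholds in the ordinary way, with undifferentiated cells for BLIMP1 and reporter-free cells for OCT4. Apply those same thresholds to both sets.

Finally, work out two numbers. Efficiency is the number of double-positive cells divided by the number of live single cells analysed. Yield is that fraction multiplied by the live cells in one aggregate. If a quarter were positive and each aggregate held 8,000 live cells, your yield would be 2,000.

Report both numbers for the BMP4-treated aggregates, and show the BMP4-free set beside them as your negative control.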